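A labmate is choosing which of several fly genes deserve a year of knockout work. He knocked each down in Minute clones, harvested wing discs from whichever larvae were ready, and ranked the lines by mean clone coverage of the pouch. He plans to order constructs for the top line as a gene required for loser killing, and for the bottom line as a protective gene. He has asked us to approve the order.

Ordering from this ranking could commit a year to two lines that differ only in sex ratio. Minute cells occupy substantially less of the pouch in males. Each pooled mean is pM + (1 − p)F, where p is the male fraction and M and F are the male and female means. Female-rich samples therefore rise and male-rich samples sink. The gap survives a switch to autosomal FLP, although neutral clones lack it.

He should rebuild the ranking before ordering.

1. Sex the larvae before dissection and use one sex throughout.
2. Compare each line with controls of that sex from the same heat-shock batch.
3. Stain for apoptosis, image the whole depth, and score the dying fraction of losers within 8 µm of winners and in clone centres.

Border death does not detectably differ between sexes and addresses killing directly. A gene required for killing should reduce it when knocked down, even if coverage does not rise. Altered coverage with unchanged border death points towards growth instead.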